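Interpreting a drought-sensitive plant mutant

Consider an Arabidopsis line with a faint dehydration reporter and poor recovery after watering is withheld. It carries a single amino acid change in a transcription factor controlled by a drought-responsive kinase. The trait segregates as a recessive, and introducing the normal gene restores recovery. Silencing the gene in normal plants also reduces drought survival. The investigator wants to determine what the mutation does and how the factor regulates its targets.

A quick verdict of "broken activator" could mislabel a repressor that can no longer be switched off. Normal protein can mask such an allele, and plants die whether their protective genes are repressed or simply never induced.

The key test is to silence the gene in the mutant, with wild-type and empty-vector controls, and confirm the knockdown. A brighter reporter means that the altered protein causes the defect. Score survival separately, expecting improvement only toward the null level.

Next, obtain two nulls and compare homozygotes and all heterozygous combinations with wild type. Harmful activity is indicated when missense homozygotes and missense/null plants both fare worse than null homozygotes.

Infer normal function from several endogenous targets in watered and dehydrated nulls and wild type. Lost induction shows a positive role. If removing the factor also restores basal expression in a kinase null, and adding it back reverses this, a repressor-to-activator switch is supported.

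How often such alleles occur is unknown. Accept loss of function when the allele is nowhere worse than a null and verified silencing fails to revert it.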